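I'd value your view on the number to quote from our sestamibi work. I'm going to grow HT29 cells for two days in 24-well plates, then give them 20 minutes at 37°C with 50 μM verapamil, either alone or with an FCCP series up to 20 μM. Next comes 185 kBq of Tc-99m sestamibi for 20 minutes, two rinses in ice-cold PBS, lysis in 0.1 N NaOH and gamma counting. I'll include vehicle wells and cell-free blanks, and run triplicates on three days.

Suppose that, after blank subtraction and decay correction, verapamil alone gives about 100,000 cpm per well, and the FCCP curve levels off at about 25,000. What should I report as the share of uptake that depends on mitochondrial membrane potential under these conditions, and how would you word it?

Sestamibi is a lipophilic cation that accumulates in polarized mitochondria, and FCCP collapses that potential. Verapamil is in both conditions to limit efflux, so verapamil alone is the right denominator. The plateau suggests that you've reached FCCP's full effect, leaving 25,000 of the original 100,000 cpm.

Since these are counts per well, I do wonder whether some of the drop could be cells dying or rinsing away. But exposure lasts only 40 minutes in total, and HT29 cells grown for two days are firmly attached and can support themselves on glycolysis for that long. Killing or detachment on a meaningful scale would generally take hours, and both conditions get the same verapamil and rinses. Even losing a tenth of the FCCP-treated cells would only move the answer from 75% to about 72%, so cell number doesn't change the reading.

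I'd calculate the fraction separately for each day and give the mean and standard deviation, worded like this: "In HT29 cells treated with 50 μM verapamil, approximately 75% of 20-minute sestamibi uptake was dependent on mitochondrial membrane potential, defined as the fraction abolished by maximally effective FCCP."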